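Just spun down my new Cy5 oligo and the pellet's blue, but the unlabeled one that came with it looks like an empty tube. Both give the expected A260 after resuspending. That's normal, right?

Yes, that's normal. Cy5 makes the pellet blue, while unlabeled DNA usually dries to a clear film that is practically invisible, and the expected A260 confirms that both oligos are there. Freeze them in aliquots at minus 20 °C, keep the Cy5 one away from light, and go ahead with your experiment.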